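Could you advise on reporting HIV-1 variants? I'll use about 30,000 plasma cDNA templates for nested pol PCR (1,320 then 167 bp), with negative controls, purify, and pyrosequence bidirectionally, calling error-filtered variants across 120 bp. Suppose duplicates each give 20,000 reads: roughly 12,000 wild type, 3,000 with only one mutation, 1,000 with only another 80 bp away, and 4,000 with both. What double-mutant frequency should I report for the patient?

Let's call the mutations A and B and write up the four classes: 60% wild type, 15% A alone, 5% B alone and 20% both. That puts A at 35% overall and B at 25%.

Our main worry is recombination during nested PCR, when an unfinished strand primes on a different template. Could that have manufactured the double mutants? Random switching pushes the sites towards independence, where we'd expect 0.35 × 0.25, or 8.75%, to carry both. We see 20%, well above that. Exchanges between wild type and double mutant, which break the linkage, have a weight of 0.60 × 0.20, while those between the single mutants, which create it, have a weight of 0.15 × 0.05. Breaking wins sixteen to one, so chimeras would lower our estimate.

By how much? Only switches within the 80 bp between the sites count. If, as a rough and fairly generous allowance, 10% of molecules had recombined there, our excess of 11.25 points over independence would originally have been 12.5, giving about 21% double mutants. Even the ceiling, set by the total frequency of B, is only 25%. The B-only class is more vulnerable, since that same allowance would account for about a quarter of it.

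We should also ask whether the reads represent enough original genomes. If only a tenth of the 30,000 templates amplified across 1,320 bp, we'd still sample 3,000, giving a sampling margin of roughly 1.5 percentage points. A severe bottleneck would also tend to make duplicates disagree, provided they were amplified separately from the cDNA.

So we report a double-mutant frequency of about 20% of the plasma viral population sampled, or 4,000 of 20,000 reads in each duplicate. The linkage is well supported, and PCR recombination would, if anything, make that figure a slight underestimate.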